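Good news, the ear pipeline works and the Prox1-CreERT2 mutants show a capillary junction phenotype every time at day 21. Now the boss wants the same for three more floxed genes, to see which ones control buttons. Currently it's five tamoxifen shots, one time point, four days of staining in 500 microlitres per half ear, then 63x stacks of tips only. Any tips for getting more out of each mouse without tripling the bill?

I'd save on antibody and bank more tissue, keeping the five shots and day 21, since new alleles may recombine less readily.

1. Cut staining volumes to 150 to 200 microlitres in small tubes or a sealed 48-well plate, rocking with the tissue submerged. Compare against 500 on spare ears, then try halving the antibody concentration.

2. Use one half ear for VE-cadherin and LYVE1, another to confirm protein loss, and bank the rest. Always compare the same side of the ear.

3. Take diaphragm, trachea, mesentery and intestine too. Fix as usual and store cold in PBS with 0.02% azide, staining only for hits.

4. Add a 10x or 20x tile scan and a few collector and valve stacks from the same slides, with smooth muscle actin in a spare channel. Prox1-CreERT2 also deletes in collectors, and severe damage there can disorganise buttons indirectly, so tips alone can't show a direct role, even in your current line. Find collectors by valves and position, since mutant ones can gain LYVE1.

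5. Breed Cre-positive flox/flox to flox/flox so every pup is usable, and give the Cre-negative littermates tamoxifen too. One treated Cre-only group can serve all three lines.

6. Image five to ten tips per mouse, blinded, since extra mice add more power than extra tips.

Start with about four mutants and four controls per gene to find large effects, and save larger cohorts and extra time points for promising lines. For hits with damaged collectors, test for a direct role with sparse deletion that leaves the collectors healthy.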